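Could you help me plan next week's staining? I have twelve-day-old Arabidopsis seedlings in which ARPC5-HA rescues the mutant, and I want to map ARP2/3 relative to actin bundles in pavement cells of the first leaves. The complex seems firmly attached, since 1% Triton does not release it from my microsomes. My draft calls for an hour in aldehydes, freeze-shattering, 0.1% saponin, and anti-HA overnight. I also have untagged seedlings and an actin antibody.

The essential change is to add the amine-to-thiol crosslinker MBS before and during fixation. Your microsome result does not guarantee retention in aldehyde-fixed cells, where the complex can wash out. Saponin has not been tested as a remedy, whereas crosslinking lets you use dilute Triton.

Work at room temperature in 100 mM PIPES, 10 mM EGTA and 4 mM MgCl₂, pH 6.9, with 0.05% Triton. Add MBS from dry DMSO at the last moment, and exclude Tris, glycine and thiols.

1. Give shoots 20 minutes in 400 µM MBS without aldehydes.
2. Transfer them to 200 µM MBS, 2% fresh formaldehyde and 0.5% glutaraldehyde for an hour.
3. Rinse twice for 10 minutes in the buffer, then freeze-shatter.
4. Permeabilize for an hour in PBS with 0.1% Triton.
5. Rinse twice for five minutes in PBS with 0.05% Triton and 50 mM glycine, then apply both antibodies overnight at 4°C.

The benefit is documented only qualitatively, so include untagged seedlings and a batch without MBS. Actin without HA suggests extraction, while absence of both suggests poor access.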